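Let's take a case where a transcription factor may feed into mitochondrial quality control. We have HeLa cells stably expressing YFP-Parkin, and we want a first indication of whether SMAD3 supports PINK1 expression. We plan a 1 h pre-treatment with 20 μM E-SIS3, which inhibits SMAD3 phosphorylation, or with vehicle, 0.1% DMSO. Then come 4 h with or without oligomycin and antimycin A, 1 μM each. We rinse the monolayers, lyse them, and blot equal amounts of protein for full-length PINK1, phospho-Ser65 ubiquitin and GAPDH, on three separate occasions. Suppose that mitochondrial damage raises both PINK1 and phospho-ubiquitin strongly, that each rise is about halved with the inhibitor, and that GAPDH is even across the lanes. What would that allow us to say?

Full-length PINK1 accumulates when damaged mitochondria stop degrading it, so we might wonder whether the inhibitor simply softens the damage. That is unlikely, since oligomycin and antimycin A directly block both routes to maintaining membrane potential. With degradation halted, the build-up largely reflects the supply of new PINK1. The matching fall in phospho-ubiquitin shows that its kinase output drops too, while even GAPDH argues against unequal loading. We can therefore say that E-SIS3 roughly halves PINK1 accumulation and signalling, a reasonable first indication that SMAD3 supports PINK1 expression. To establish that the effect is transcriptional and specific to SMAD3, we would next measure PINK1 mRNA and repeat with SMAD3 knockdown.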